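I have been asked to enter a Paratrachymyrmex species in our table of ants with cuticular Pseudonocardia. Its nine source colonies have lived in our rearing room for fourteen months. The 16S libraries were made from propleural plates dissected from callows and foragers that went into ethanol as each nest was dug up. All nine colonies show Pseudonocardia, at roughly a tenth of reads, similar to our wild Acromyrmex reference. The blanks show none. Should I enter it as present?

Fourteen months indoors is long enough for ants to pick up cuticular bacteria they never carry in nature. That would matter if the sequenced workers had come out of the rearing boxes, and clean blanks would then be no reassurance. These workers, however, were preserved at excavation. Nothing their nestmates encountered afterward could have reached them.

A detection can also be assigned to the wrong body site when whole ants are extracted, since gut Pseudonocardia looks almost the same by 16S. This DNA came from dissected plates, so it represents the site my table asks about.

That leaves the ordinary checks. The signal recurs across independent colonies, is missing from the blanks, and resembles that of a known field carrier. A tenth of the reads is quite reasonable, because these bacteria need not dominate a wild ant's cuticle.

I will enter the species as present, recording the locality, tissue, preservation date and number of colonies. The existing libraries answer the question for this population, and no new collection is needed.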